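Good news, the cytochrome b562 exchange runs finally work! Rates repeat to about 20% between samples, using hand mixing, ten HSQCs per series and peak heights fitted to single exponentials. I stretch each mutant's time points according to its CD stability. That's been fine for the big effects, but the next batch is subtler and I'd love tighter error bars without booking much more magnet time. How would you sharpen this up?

Glad they're working! I'd put wild type and mutant in the same tube. Scatter of 20% between samples often comes from conditions, since 0.1 pH unit changes base-catalyzed exchange by about 25%, and a shared tube cancels that. It does need distinguishable signals, such as 15N on one protein and 13C/15N on the other with carbonyl editing and filtering, so I'd try these cheaper steps before making new protein.

1. Plot the log rates from existing repeats against each other. A common offset points to pH or temperature, which the shared tube would fix. Random scatter points to noise or fitting.
2. Use one batch of D2O buffer, preequilibrate everything to the probe temperature, and measure each sample's pH afterward so you can correct the rates. If you're using the holoprotein, keep heme loading and oxidation state consistent, since both strongly affect stability.
3. Normalize heights to something that doesn't exchange, such as a resolved methyl in a quick 1D beside each HSQC. This removes much of the drift from shimming and reinsertion.
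4. Check where each mutation sits before scaling its schedule. CD counts every helix, so stabilizing one that frays independently may shift the curve while barely slowing the core, and stretched points would undersample the decay. For mutations in segments poorly protected in wild type, use the wild type schedule with one or two points moved late in case the gain is global. Keep scaling the others by CD stability, but retain two or three common early times, because amides that exchange through local fluctuations may not follow global stability. Aim to cover about 0.2 to 3 lifetimes, timing from mixing to the middle of each acquisition.
5. Pin down the plateau, since a floating offset trades off against the rate with only ten points. Fix it from the residual H2O fraction or one fully exchanged spectrum.
6. Calculate ΔΔG residue by residue, then average over the amides that exchange by global unfolding, provided they're in the EX2 regime. This reduces random error, though not a shared offset. Report faster amides near the mutation separately, since they may change more than the core.

For scale, 20% in a rate is only about 0.1 kcal/mol, so effects above roughly 0.3 kcal/mol are already within reach. Below that, use shorter SOFAST-HMQC runs if they test well on your sample, and spend any savings on independent repeats.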